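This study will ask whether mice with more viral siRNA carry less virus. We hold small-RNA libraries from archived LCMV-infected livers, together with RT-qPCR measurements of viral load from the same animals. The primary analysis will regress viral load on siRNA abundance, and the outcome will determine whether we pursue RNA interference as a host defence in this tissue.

The predictor must first be separated from viral 5′-end fragments. These carry a non-templated G, seem largely Dicer-independent, and extend from a 20-nt peak into the siRNA size range. Because they probably derive from viral mRNA, a size-only count could track viral load without any dicing.

1. We will align 18–32-nt reads locally to host and complete viral references, counting multimappers once. Lengths will include up to three soft-clipped bases.
2. At all four termini, we will flag reads beginning with the extra G (a trailing C in reverse-strand records), checking whether the reference already contains it.
3. Other terminal reads will stay, as probable siRNAs are concentrated among them.
4. The predictor will be unflagged 21–23-nt viral reads from both strands per million host miRNA reads.
5. Since the filter rests on limited evidence and may discard genuine products, we will refit with flagged reads included.

An association that depends on flagged reads, or lacks an accompanying peak near 22 nt on both strands, will not be attributed to siRNAs.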